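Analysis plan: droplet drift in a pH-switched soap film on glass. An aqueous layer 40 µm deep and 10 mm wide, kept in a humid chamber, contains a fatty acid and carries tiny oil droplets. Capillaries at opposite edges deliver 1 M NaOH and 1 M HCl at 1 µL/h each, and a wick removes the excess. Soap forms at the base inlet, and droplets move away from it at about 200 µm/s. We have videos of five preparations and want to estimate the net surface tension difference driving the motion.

We will treat the motion as Marangoni flow and convert speed directly to a tension difference.

That reading can fail in layers about a millimetre deep. There, molar acid and base can drive circulation without any surfactant, possibly through buoyancy, so direction alone does not identify the cause. Our layer, however, is only 40 µm deep, and buoyant speed falls with the cube of depth.

For depth h, width L and water's viscosity μ, the estimate is Δρgh³/(48μL). Even the full density difference between the base and water, about 40 kg/m³, gives only 0.05 µm/s. Pumping at rate Q gives Q/(hL), or about 0.7 µm/s. Both are hundreds of times too slow or more, so no density-matched series is needed.

We will track droplets in the central region, away from the capillaries, and take one mean speed u per preparation. We will then calculate Δγ = 4μLu/h, which is about 0.2 mN/m at 200 µm/s. We will report the mean and spread across preparations, noting that the shallow-layer formula is approximate.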